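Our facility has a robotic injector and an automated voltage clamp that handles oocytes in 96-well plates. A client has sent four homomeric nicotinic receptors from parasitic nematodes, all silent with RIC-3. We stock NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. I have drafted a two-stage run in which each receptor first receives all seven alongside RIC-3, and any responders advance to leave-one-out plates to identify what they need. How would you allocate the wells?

Give most wells to single additions. Your first stage assumes that a useful helper stays useful in company, but combining helpers can erase the current each would produce. You could discard a rescuable receptor, and leave-one-out mixes, which still contain six candidates, could be just as silent.

Use one plate per receptor, with 15 wells for each of five groups: receptor plus RIC-3, that baseline with NRA-2, with NRA-4, or with EMC-6, and a proven related receptor. Load the two NRA cRNAs separately despite their reputation as partners. The other four candidates have lower priority.

Program 50 nL injections containing 12.5 ng of each cRNA. Apply 100 µM acetylcholine, read all groups on the same days, and continue to day three or later. Make sure the software does not reject responses of a few tens of nanoamperes.

Confirm each receptor's best condition in another batch. Later plates should add one protein at a time, advancing only mixes that outperform the best single helper. If all singles fail, try pairs. This approach rests on few receptors, so let each plate determine its own ranking.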